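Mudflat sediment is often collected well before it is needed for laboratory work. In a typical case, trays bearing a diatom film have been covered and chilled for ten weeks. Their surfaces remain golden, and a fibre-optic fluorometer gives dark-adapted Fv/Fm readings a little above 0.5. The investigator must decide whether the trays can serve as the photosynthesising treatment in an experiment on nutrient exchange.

The customary test is to compare Fv/Fm with that of fresh biofilm, but this measures only the potential of the photosystem II that still fluoresces. After prolonged storage, an ordinary ratio can accompany undetectable electron transport. Colour can persist as well.

Accept trays on the evidence of a rapid light curve. Following a fixed dark adaptation of at least five minutes, apply nine rising irradiances for 20 seconds each, ending high enough to saturate fresh film. At each irradiance E, obtain Y = (Fm′ − F)/Fm′, where F and Fm′ are fluorescence before and during a saturating flash. Relative transport is rETR = 0.5 × Y × E. Where it is measurable, fit rETR = E/(aE² + bE + c) and report rETRmax = 1/(b + 2√(ac)).

Set unresponsive trays aside once a filtered blank and active diatoms have confirmed that the instrument works. They may yet recover. Without a curve, record only persistent variable fluorescence. No safe storage time can be assumed for diatoms, so follow future batches weekly from collection.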